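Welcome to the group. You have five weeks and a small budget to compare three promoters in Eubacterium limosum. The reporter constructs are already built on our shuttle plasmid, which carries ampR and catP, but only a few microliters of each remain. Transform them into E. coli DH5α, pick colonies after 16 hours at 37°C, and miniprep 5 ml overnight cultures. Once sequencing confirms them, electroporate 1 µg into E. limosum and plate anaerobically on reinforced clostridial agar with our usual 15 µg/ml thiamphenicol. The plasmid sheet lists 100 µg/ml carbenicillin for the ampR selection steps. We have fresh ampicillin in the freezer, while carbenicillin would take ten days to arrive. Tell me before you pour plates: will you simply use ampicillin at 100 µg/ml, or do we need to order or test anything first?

Ampicillin and carbenicillin select for the same β-lactamase, and 100 µg/ml is standard for either in DH5α. The practical difference is that ampicillin breaks down more readily, allowing plasmid-free satellites to grow around resistant colonies. That mainly matters with old plates or prolonged incubation. Here the stock is fresh, the plates will be newly poured, and colonies will be picked at 16 hours, when true transformants are normally easy to distinguish.

Ampicillin also becomes depleted in liquid culture, which can reduce the yield of an unstable plasmid. However, a single 5 ml overnight from a fresh colony is routine use, and nothing stated suggests instability. A poor yield would become apparent when the DNA is quantified for the 1 µg electroporation, and an incorrect construct would be caught by the planned sequencing. The scarce DNA does not favor waiting either, since a microliter or less of intact plasmid normally gives plenty of colonies on either drug.

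The more serious possibility would be a substitution that silently biased the promoter comparison. That would require the choice of drug to matter in E. limosum, but selection there depends on catP and thiamphenicol. Ampicillin's role ends at the miniprep, and the same purified, verified plasmid goes forward whichever drug was used. A side by side trial would therefore change no decision, while waiting for carbenicillin would consume ten of the 35 available days.

The plan is to pour the plates with the fresh ampicillin at 100 µg/ml, use the same concentration in the overnight cultures, and proceed as written. Confidence in this substitution is high, and nothing needs to be ordered or tested first.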